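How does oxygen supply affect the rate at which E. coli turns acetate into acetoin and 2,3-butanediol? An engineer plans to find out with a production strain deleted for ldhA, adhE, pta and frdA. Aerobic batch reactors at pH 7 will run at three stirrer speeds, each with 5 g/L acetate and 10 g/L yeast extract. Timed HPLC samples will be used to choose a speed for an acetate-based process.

Most people would divide each diol titer by elapsed time and choose the largest. To see what that measures, consider where the titer comes from.

At speed s, let T(s) be the acetoin plus butanediol formed by time t. Let B(s) be the amount formed in the same medium without acetate. The gain due to acetate is N(s) = T(s) − B(s), so the apparent productivity is

T(s)/t = B(s)/t + N(s)/t.

For this strain growing aerobically with 10 g/L yeast extract, B is nearly as large as T. The obvious calculation therefore mostly describes production from yeast extract.

Measuring B removes that bias, but N is then a tiny difference between two large numbers. For independent cultures their variances add, so noise can easily decide which speed wins. The experiment needs a medium in which N makes up most of T, and that leads to the following steps.

1. Replace the rich medium with a defined one containing 5 g/L acetate. Supply 0.88 g/L aspartate at the outset only, since the strain does not grow on this much acetate with no amino acids.
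2. Include these vitamins, in mg/L: nicotinic acid 7.5, calcium pantothenate 6.8, thiamine hydrochloride 4.5, pyridoxine hydrochloride 1.75, riboflavin 0.53, biotin 0.075 and folic acid 0.05. Reactor yield is reported to halve without them.
3. Run replicates with and without acetate at every speed. B remains nearly a third of T in flasks of this medium, and aeration could change that share.
4. Sample at matching times and sum both products, so that a shift between them is not mistaken for a change in output.
5. Calculate [T(s) − B(s)]/t over the same interval for each speed.

Stay with batch operation, because production all but vanishes in a substrate-limited chemostat fed acetate and aspartate. Run the three speeds in defined medium and select the one with the greatest net productivity.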